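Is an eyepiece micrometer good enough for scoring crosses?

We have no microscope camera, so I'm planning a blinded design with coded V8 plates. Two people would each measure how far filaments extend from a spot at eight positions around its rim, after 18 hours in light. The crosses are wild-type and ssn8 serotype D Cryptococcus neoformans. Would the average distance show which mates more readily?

Your scorers could agree perfectly and still rank them backward. These mutant crosses begin filamenting ahead of wild type, although their rim is weaker by 18 hours.

Have both people record onset and score the sparse interiors of diluted mixtures tilted across V8-coated slides. Look at 8–9, 18 and 44 hours, using 100–200×, and count only filamentation exceeding parent-only controls. Not every lab gets the same result, so take your micrometer readings alongside as a check. Expect them to conflict at 18 hours, and in that case rank the crosses by onset and interiors.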